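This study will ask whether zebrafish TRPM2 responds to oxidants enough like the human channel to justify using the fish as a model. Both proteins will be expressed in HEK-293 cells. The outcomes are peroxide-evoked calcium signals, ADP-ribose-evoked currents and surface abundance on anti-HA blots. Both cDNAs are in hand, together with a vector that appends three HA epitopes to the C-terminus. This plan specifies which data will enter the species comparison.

Functional data from tagged TRPM2 reflect the tag as well as the channel. Human TRPM2 ending in 3xHA is present at the plasma membrane, yet its H2O2 response is all but absent and its ADP-ribose currents are much diminished. Accepting constructs on surface expression alone would thus give us a defective human reference. Trimming the tag to one copy with an immediate stop largely corrects the defect.

**Eligible constructs.** Triple-tagged channels will be excluded. We will replace each native stop with a short restriction-site junction, in frame with the first HA repeat, and introduce a stop as the very next codon after that repeat. Sequencing must place the remaining repeats outside the translated region.

**Controls.** Every session will include single-HA and untagged channels from each species, plus mock-transfected cells.

**Calcium outcome.** We will calculate the peak Fura-2 ratio after 10 mM H2O2 minus the baseline ratio.

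**Current outcome.** We will divide peak current by cell capacitance and analyze 0.2 and 0.6 mM ADP-ribose separately. All pipettes will contain 1 µM free calcium.

**Surface outcome.** Detection of a single HA after biotinylation is not yet established and will be verified. Low signal will be handled by increasing the load or improving the blot, without extra epitopes.

**Order of comparisons.** Each tagged channel will first be compared with its own untagged form. Reduced responses despite surface expression will be treated as possible interference with gating. Increases will also be flagged, since triple HA gives sea anemone TRPM2 a peroxide response that it normally lacks. We will assume neither direction for zebrafish. Where tagged and untagged results disagree, the species comparison will use untagged data.

**Limits.** Support for the human single-copy construct comes mostly from imaging, with little patch-clamp evidence. We will report differences with confidence intervals and will not treat a nonsignificant difference as equivalence.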